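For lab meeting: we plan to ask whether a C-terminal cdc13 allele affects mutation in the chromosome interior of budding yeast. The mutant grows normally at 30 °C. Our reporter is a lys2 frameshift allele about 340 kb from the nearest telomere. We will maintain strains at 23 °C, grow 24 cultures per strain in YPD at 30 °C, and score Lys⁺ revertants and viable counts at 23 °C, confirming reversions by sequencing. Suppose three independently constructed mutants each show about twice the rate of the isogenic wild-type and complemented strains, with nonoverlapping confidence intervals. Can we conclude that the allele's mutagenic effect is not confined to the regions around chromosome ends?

We want to know whether anything besides the allele could double the apparent reversion rate, so we start with temperature. Growth at 30 °C might partly uncap the mutant's telomeres even though the cells look healthy. That would be an effect of the allele, however, and the controls undergo the same shift. If it also kills some cells or lowers plating efficiency, we are counting revertants and viable cells at the same 23 °C, and normal growth leaves little room for enough hidden divisions to explain a twofold difference.

Next we consider the media. YPD supplies lysine, so revertants should have little advantage before plating, and fluctuation analysis of 24 cultures accommodates jackpots. Lysine starvation can itself yield late revertants on the plates, but all strains face it, and even a mutant-specific excess would represent mutation at an interior site. Selection could also recover extragenic suppressors, which our sequencing distinguishes from changes within lys2.

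Strain construction deserves a look because transformation can introduce mutations, and a marker can disturb neighbouring genes. We would hardly acquire the same accidental mutator three times, and restoration of the wild-type rate by complementation ties the effect to cdc13.

Could our reporter still lie within reach of a chromosome end? Resection from uncapped telomeres typically extends from a few to tens of kilobases. Exposing 340 kb would take days at a few kilobases per hour, which is hard to reconcile with normally dividing cells. Telomere damage might instead act at a distance, through checkpoint signalling, raised dNTP pools or diversion of repair proteins. Those routes would still produce interior mutations, and our claim does not require Cdc13 to act at lys2 itself.

None of these risks undermines the reading, so we can go ahead as planned. The result would show that the allele's mutagenic effect extends beyond the regions around chromosome ends.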